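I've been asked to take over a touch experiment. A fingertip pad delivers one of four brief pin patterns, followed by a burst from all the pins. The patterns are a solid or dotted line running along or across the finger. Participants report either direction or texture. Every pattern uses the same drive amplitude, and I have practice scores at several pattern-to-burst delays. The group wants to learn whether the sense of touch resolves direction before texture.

My first impulse is to keep the amplitude fixed, find a delay giving about 75% correct overall, and compare tasks. But the burst might swamp both dotted lines more often. Anyone feeling only the burst could answer "dotted" and score well on texture, while gaining nothing on direction. I would mistake that for faster processing.

So I need to know how detectable each pattern is. I'll ask only whether a pattern was present, leave half the trials burst-only, and interleave patterns over delays from chance to ceiling. For every participant, pattern and delay, I'll compute d′ = z(hit rate) − z(false-alarm rate), using the shared blanks, and bootstrap intervals.

The middle delays matter most, because the extremes conceal differences. I'll adjust each pattern's amplitude until detection agrees there, retest, and carry those amplitudes into both tasks at common delays that avoid floor and ceiling.

The evidence behind this is slim and comes from vision, so I'll keep a detection block and examine errors by pattern. Even matched patterns may offer unequal information about direction and texture.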